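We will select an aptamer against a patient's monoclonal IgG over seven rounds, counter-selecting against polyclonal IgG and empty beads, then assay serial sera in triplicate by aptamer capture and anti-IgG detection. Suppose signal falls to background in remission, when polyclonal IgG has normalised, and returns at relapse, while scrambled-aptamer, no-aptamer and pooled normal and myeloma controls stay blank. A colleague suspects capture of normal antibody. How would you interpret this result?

To produce signal, a serum component must bind the aptamer, survive washing and be recognised by anti-IgG. A captured non-IgG protein would be invisible unless it carried IgG with it, and IgG sticking to the plate or to DNA generally would appear in the no-aptamer or scrambled wells.

Normal antibody could pass through all these steps if the aptamer recognised a shared feature. To explain the result, however, that capture would have to be strong during disease and absent in remission. Polyclonal IgG is usually suppressed in active myeloma, and here it has normalised just when the signal disappears. The remission sample thus tests the patient's own normal antibodies, while the blank normal and myeloma pools argue against capture driven by IgG abundance. Any polyclonal contribution is at or below background.

Some monoclonal IgG will remain unbound or be washed away, so small amounts could escape detection. This sets a detection limit but would not create the return of signal at relapse.

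The result is best read as specific tracking of the patient's monoclonal IgG, which falls below detection in remission and reappears at relapse. The colleague's explanation is not supported, although a blank remission sample does not prove that the clone has been eradicated.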